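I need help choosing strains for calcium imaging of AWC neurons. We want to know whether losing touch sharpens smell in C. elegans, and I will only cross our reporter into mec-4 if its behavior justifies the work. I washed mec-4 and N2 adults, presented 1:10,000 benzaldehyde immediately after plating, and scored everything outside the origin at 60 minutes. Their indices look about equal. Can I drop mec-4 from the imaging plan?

Dropping it now could discard a real enhancement. Washed mec-4 worms spend roughly 15 minutes clumped while N2 follows fresh odor, and omitting the origin leaves that head start intact.

Repeat the assay before deciding. Let both strains disperse on bare agar for 15 minutes, confirm separation, and then apply odorant and solvent. Add azide to both spots 5 minutes afterward. Score all plates at one time beyond 2 hours, using only trapped animals: (odor − control) / (odor + control). The bias has not been measured, so let the repeat guide your cross.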